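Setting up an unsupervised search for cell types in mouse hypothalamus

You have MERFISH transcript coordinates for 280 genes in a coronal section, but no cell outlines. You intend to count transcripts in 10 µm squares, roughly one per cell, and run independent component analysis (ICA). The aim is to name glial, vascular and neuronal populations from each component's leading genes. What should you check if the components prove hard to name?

Symptom: Many components are dominated by one gene. To confirm this, z-score each component's gene loadings and count the genes with an absolute score of 3 or more.

First suspect: Check the grid. A cell-sized square seems right for cell typing, but in mouse brain imaged for a few hundred genes it can leave around a third of components with a single contributor. Wider squares give far fewer. This may not hold for every section, and rebinning will show whether it holds for yours.

Fix: Recount in 40 µm squares, which still pick out dispersed microglia, astrocytes and endothelial cells. Remove squares with under five transcripts, run sctransform on all genes and fit 100 FastICA components. Make each component's most extreme weight positive and retain those with kurtosis above 3. Cluster on the ones you can name from their genes and maps.

If the map is too coarse: Process one section identically at 10, 20 and 40 µm. Take the finest grid on which expected cell types retain several coherent markers and clusters make sense.

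For a general survey of hypothalamic populations, rerun at 40 µm.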